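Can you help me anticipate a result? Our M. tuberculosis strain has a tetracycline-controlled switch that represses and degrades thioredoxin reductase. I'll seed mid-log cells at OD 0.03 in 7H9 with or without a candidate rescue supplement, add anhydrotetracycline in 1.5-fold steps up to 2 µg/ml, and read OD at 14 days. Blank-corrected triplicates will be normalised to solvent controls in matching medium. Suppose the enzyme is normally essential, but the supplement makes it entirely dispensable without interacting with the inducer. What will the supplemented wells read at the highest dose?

It helps to put the growth and depletion timescales side by side. Going from OD 0.03 to around 1 takes five doublings, or roughly five to eight days in 7H9. Repression combined with degradation should deplete the enzyme within the first few days, so unsupplemented cells at high inducer should stop near the inoculum density. Fully rescued cells have ample time to reach a plateau.

The main question is whether anhydrotetracycline inhibits growth in its own right, since bypassing thioredoxin reductase would not protect against that. Your top dose is about 4.5 µM, only a few times the roughly 0.5 to 1 µg/ml commonly used with these switches. Some slowing is possible, but the growth rate would have to fall by around half throughout the fortnight to leave the wells well short of plateau. That is more than I would expect from this weakly antibacterial analogue, which also decays during incubation at 37 °C. The parental strain at the top dose would identify any such effect.

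The supplement could also be consumed or oxidised. That would matter if it ran out during the first week or so, but it would amount to incomplete rescue, whereas you are supposing that the enzyme becomes entirely dispensable. Any effect of the supplement on ordinary growth yield is handled by your matching solvent control.

I would therefore expect the supplemented wells at 2 µg/ml to read about 1.0, or 100% of their control, with an essentially flat dose response, while unsupplemented wells fall towards zero. Because day 14 is probably a plateau reading, that value shows equal final yield, and you would need earlier readings to show equal growth rates.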